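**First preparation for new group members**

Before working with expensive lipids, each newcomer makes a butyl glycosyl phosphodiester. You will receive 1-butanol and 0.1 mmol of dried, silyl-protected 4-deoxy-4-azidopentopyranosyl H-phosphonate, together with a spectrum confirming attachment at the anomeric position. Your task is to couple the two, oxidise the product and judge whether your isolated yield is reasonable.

1. Dissolve the sugar in 2 mL of dry 2,6-lutidine. Its bulk discourages the anomeric displacement by which ordinary pyridine can generate a major N-glycosyl pyridinium by-product.
2. Add butanol (5 equivalents), then pivaloyl chloride (4.5 equivalents). Coupling is slow, so monitor by ³¹P NMR over approximately 22 hours at room temperature.
3. On completion, apply iodine (1.5 equivalents) in 50:1 lutidine/water for one hour at 0 °C, because pyridine could attack during oxidation too.
4. Regard about 40% as reasonable, remembering that this benchmark rests on limited experience.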